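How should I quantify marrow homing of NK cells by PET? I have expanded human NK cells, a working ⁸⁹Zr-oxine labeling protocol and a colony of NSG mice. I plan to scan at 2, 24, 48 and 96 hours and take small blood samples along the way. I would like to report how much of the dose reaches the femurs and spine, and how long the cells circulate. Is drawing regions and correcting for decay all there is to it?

The most important addition is to give the mice deferoxamine from before injection until the last scan. Dying cells release zirconium, which circulates and binds bone, inflating both your readouts. Controls can expose that signal, but chelation gets most of it excreted.

1. Use deferoxamine at 50 mg/kg intramuscularly, since oral absorption is poor. Deferiprone and deferasirox clear zirconium less well. For ⁶⁸Ga, however, choose deferiprone at 26 mg/kg by gavage.
2. Dose 30 minutes before the cells, then three times daily. Leakage is continuous, and deposited zirconium is hard to remove. Alternate legs and include the injections in your animal approval.
3. Give another group labeled cells without chelator. The difference estimates removable background. Expect little separation for about four hours, then rising bone signal without chelator and a decline after about a day with it. Lungs should match, though spleen and other organs may read somewhat lower.
4. Confirm that live NK cells retain label equally in chelator and buffer, with detergent-lysed cells as the release control. Test 30 minutes and longer exposures.
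5. Inject free ⁸⁹Zr with and without chelator to measure residual background, because clearance is incomplete.
6. Check blood by donor-specific qPCR, converting to percent injected dose per gram as 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR curves should approach one. Correlation can be excellent despite a severalfold error.
7. At necropsy, count marrow and bone separately. True homing should survive chelation.

The evidence comes from a few mice followed for several days, with qPCR validation only in blood. Doses are not optimized, so pilot longer courses for tolerability. Residual signal may be engulfed debris rather than living cells. The benefit is untested for covalent surface labels, and chelation may be unsuitable if kidney function is impaired or iron depletion affects your biology.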